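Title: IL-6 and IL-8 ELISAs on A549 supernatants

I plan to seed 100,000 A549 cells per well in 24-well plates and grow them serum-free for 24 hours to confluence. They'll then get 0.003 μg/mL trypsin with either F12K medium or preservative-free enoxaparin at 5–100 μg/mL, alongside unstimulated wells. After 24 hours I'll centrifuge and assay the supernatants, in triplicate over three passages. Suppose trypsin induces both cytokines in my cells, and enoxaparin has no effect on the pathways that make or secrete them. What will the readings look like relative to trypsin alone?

Your ELISAs respond to cytokine that is free in the supernatant and recognisable by both antibodies. With production and secretion unaffected, enoxaparin could still change the reading by altering cell number, the stimulus, or cytokine recovery.

Fewer living cells would give less cytokine and look like suppression. However, a 30% drop would need roughly 30% fewer cells over the collection period. Your cultures are confluent and serum-free, so there is little proliferation to inhibit, and preservative-free enoxaparin is not expected to kill A549 cells at these concentrations within a day. Leaving out the preservative also removes benzyl alcohol, the more plausible source of toxicity. I would not expect a meaningful effect here.

Enoxaparin could in principle neutralise the trypsin, since it is present in large excess. But heparins inhibit such proteases mainly by activating antithrombin, which your serum-free medium does not supply. Electrostatic association alone is unlikely to block the active site substantially.

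Finally, heparins bind IL-8 and, more weakly, IL-6, so they might mask epitopes or release cytokine held on cell-surface heparan sulfate. Masking would require this fairly weak, reversible binding to outcompete high-affinity antibodies through dilution and washing. Your top dose is about 10 anti-Xa units per mL, broadly comparable to the heparin in plasma samples that these assays commonly tolerate. Displacement might nudge IL-8 upward, but after 24 hours most should already be in the medium. Spiking a finished trypsin-only supernatant with 100 μg/mL enoxaparin would easily confirm that your kits are unaffected.

You should see both IL-6 and IL-8 at about 100% of the trypsin-alone value across 5–100 μg/mL, within ordinary assay scatter and above the unstimulated wells. Under your assumption, nothing here is likely to produce a substantial dose-dependent fall.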